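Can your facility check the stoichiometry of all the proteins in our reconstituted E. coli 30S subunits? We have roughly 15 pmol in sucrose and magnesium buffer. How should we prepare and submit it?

Yes, this can be done by quantitative LC-MS/MS, and 15 pmol (about 13 µg of subunits, or 4 to 5 µg of protein) should be enough for replicate injections. I'd mix your sample 1:1 with 15N-labelled native 30S before digestion, which typically gives each protein's occupancy to within 10 to 20 percent. Label-free comparison with native 30S is simpler and fine for spotting missing or strongly depleted proteins.

First remove unbound protein, which would otherwise count as incorporated. Gradient-purified subunits are ready as they are. Otherwise, pellet them through a sucrose cushion in reconstitution buffer, keeping magnesium at 10 to 20 mM. Sucrose and magnesium can be removed during sample cleanup, so don't risk losses by dialysing.

Measure A260 (one unit is about 70 pmol), snap-freeze in a low-binding tube, and send on dry ice, confirming the volume and the availability of a labelled standard when you book. Include the buffer composition, the sequences of tagged or mutant proteins, and a similar amount of native 30S. A no-rRNA mock taken through the same purification is useful for revealing aggregated protein.

Expect less certain values for small, basic proteins such as bS21, which yield few usable peptides, and a parallel Lys-C digest can help. Low bS1 is common even in native subunits, so say whether you added it.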